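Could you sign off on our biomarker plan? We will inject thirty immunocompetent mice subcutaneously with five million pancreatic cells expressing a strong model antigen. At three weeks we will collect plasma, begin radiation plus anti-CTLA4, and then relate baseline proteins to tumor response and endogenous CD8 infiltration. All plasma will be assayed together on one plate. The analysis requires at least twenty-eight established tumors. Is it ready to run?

Variation between assay batches is the familiar hazard, and your single plate takes care of it.

I would look earlier, where you count on almost every graft surviving a host that is well able to recognise it. Immune attack begins without waiting for treatment, and can remove subjects before they are enrolled. Even at five million cells, CD8 responses to your antigen may leave fewer than twenty-eight tumors. You could then miss a useful biomarker for lack of power, so I would revise the plan.

Unless you know this line establishes reliably, give each mouse 200 µg of depleting anti-CD8 intraperitoneally, once, when you inoculate. You will need 6 mg plus excess. This can bring take to every animal while preserving your readout: at about three weeks, endogenous CD8 cells have repopulated, entered tumors in large numbers and acquired exhaustion markers. That is probably because the tumor still supplies antigen after the antibody fades. Verify depletion within a few days, and check recovery weekly before drawing baseline plasma.

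There is a further risk for a study that predicts response. Briefly suppressing immunity at implantation can prevent cures by your combination, even when blood counts recover. Starting it three weeks after anti-CD8 has not been tested, so failure is only a possibility. Add undepleted mice, with spares for rejection, and give them the same therapy. Compare responses, and stain both groups' tumor-specific CD8 cells for the residency marker CD103.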